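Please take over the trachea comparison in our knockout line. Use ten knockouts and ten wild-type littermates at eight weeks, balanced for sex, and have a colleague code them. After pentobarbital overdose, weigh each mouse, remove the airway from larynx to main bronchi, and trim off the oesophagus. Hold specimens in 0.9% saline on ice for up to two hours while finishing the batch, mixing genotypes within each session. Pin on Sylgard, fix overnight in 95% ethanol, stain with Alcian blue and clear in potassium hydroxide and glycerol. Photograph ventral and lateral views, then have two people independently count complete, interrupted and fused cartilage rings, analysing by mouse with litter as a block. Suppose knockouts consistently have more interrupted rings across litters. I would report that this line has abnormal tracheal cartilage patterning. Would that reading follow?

For a ring to be scored as interrupted, either cartilage must be absent or existing cartilage must have lost its stain or been damaged. The question is whether processing could produce those false gaps preferentially in knockouts.

The saline hold could allow some proteoglycan to leach out or degrade. However, aggrecan is trapped within a collagen network, and two hours on ice is unlikely to clear discrete stretches of an intact ring. The epithelium might deteriorate, but it is not being scored. Mixing genotypes within sessions also prevents holding time from systematically favouring one group. Ethanol fixation retains the glycosaminoglycans that bind Alcian blue, and subsequent alkaline clearing is well suited to this preparation. Excessive clearing would tend to cause general fading or fragility rather than clean, genotype-specific gaps.

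Trimming the oesophagus could nick the airway, but it lies against the dorsal membranous wall, where the rings are normally open. Ventral and lateral views examine the regions where cartilage should be continuous, and help distinguish true breaks from overlap or normal ring ends. Removing the airway from larynx to bronchi ensures that no tracheal segment is left uncounted. Mineralization could alter staining in old animals, but is an unlikely source of extensive gaps at eight weeks.

Wild-type mice have some irregular rings, which the littermate comparison accommodates. Smaller knockouts might have smaller tracheas, but size alone would not readily break ring continuity, and the recorded weights would reveal a marked growth defect. The claim is also suitably limited, since it describes the cartilage pattern in this line without specifying when or in which cells the abnormality arises.

None of these risks is strong enough to warrant altering the protocol, so go ahead as planned. A consistent excess of interrupted rings across litters would support reporting abnormal tracheal cartilage patterning with high confidence, and the risk that handling created the difference appears low.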